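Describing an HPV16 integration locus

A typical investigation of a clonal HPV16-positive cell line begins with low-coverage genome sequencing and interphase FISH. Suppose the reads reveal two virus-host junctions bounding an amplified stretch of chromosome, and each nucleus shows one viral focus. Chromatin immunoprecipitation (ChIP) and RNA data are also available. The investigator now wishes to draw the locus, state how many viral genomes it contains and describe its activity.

A drawing that puts every viral genome between those junctions may overstate the locus's count, slightly or severalfold. An array of alternating viral and host DNA can coexist with a head-to-tail array of virus alone. However long the latter grows, it has only two host junctions, which shallow sequencing can miss. Interphase FISH may merge it with its neighbor or fail to show it. The copies must therefore be apportioned, using cells of matched passage.

1. Calculate total copies as ploidy × viral depth / baseline host depth. Treat the amplified flank likewise, subtracting unamplified alleles. Surplus virus hints at another array, but equality does not rule one out.

2. Prepare Southern blots with a viral probe. An enzyme that does not cut the virus tests for episomes. One that cuts once releases 7.9 kb fragments from episomes and head-to-tail repeats, whereas alternating repeats yield junction fragments predictable from the breakpoints. The key quantity is f, the junction band signal divided by the total viral signal.

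3. Hybridize combed, counterstained DNA with viral and flanking probes in different colors. Aim for about a hundred virus-positive fibers and classify every one, especially those lacking flanking signal.

4. Count the viral signals along alternating arrays. For continuous arrays, convert length using your calibration, typically 2 kb/µm, and divide by 7.9 kb. Use the highest counts because fibers break, remembering that long arrays may come from a minority of cells. Fiber proportions are not copy proportions.

5. Check the alternating array's count against f × total copies and the flanking amplification.

6. Read viral ChIP/input enrichment as an average across arrays. Seek local evidence in junction-spanning fragments and flanking DNA, and compare fusion transcripts with total E6/E7 RNA.

Fibers alone cannot locate a virus-only array, and the frequency of such mixtures in tumors is unknown. Without these checks, report that an alternating array is supported and additional arrays are not excluded. A confirmed single-copy integrant needs no apportioning.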